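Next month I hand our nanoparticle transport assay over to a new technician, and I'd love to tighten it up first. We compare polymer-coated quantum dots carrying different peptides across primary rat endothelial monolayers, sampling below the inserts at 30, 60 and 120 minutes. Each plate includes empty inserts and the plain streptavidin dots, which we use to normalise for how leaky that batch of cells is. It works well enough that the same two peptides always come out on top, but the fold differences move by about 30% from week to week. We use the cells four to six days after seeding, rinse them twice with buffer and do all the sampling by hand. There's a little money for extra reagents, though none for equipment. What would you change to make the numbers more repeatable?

I would change the normalisation first, by putting a leak marker in every insert. Streptavidin dots appear to cross cultured endothelium through the cell bodies, so their flux can be high even with tight junctions and may vary independently of leak. In separate wells they also can't report on an individual monolayer, and dividing by their signal spreads its variation to every result. Add 70 kDa FITC-dextran at about 0.25 mg/mL, or another colour if it overlaps your dots, after checking once that it doesn't alter their transport. Use it to reject leaky inserts against a preset cutoff, but investigate any peptide that consistently raises its flux.

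For the comparator, use the same polymer-coated dots without peptide, since streptavidin gives a different surface. Don't assume these are impermeant either. Flux that doesn't track dextran across inserts would suggest a route through the cells. Calculate apparent permeability from the three-point slope, correcting for sample removal, with a standard curve for each preparation. Report that alongside fold change, and include one of your top peptides on every plate.

Next, fix the passage, seeding density and assay day, say day five, and feed the day before. Replace the two rinses with one gentle exchange into warm medium containing 1% BSA, followed by 30 minutes of recovery. Spin the dots before dosing, use at least three inserts per condition, and mix the lower chamber before sampling. Hand sampling is fine with staggered starts.

A 30% spread with stable rankings is respectable for primary cells, so expect a modest gain. Recalculate some old runs without normalisation to see how much noise it adds, then run two plates side by side with the technician using the written protocol.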